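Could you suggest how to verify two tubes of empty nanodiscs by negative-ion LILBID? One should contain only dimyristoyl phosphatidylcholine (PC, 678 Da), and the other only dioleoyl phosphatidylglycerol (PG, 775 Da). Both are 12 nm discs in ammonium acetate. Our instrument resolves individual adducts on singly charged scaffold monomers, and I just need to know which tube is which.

You needn't fear that LILBID is too coarse, since you can resolve the adducts.

Comparing a charged lipid with a neutral one does invite a mistake, which is to assume that more possible bonds mean more molecules retained. That can fail when the partners mainly touch elsewhere. The scaffold contacts tails, which is probably why dioleoyl PC, PG and phosphatidylserine give nearly equal counts. PC stays high with short chains too, while short saturated PG and smaller discs give less.

Your tubes may well retain similar numbers, but that matters only if you identify them by number. The step between neighbouring adducts is one lipid mass, however many remain.

Use the ordinary method. Raise the laser energy until the monomer ladder appears, measure across five intervals, and divide by five. About 678 Da identifies the PC, and about 775 Da the PG.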